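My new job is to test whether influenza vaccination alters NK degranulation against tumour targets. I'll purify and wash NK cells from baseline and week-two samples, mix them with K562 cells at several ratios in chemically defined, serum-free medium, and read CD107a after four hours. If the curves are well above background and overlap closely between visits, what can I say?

A flat comparison makes me ask whether something common to all wells is producing the signal, since that can make different samples read alike. In influenza cultures, IgG from pooled serum can bind the antigen and support CD107a and CD25 equally at both visits. Evidence across labs is mixed, so in that assay I'd check.

That route needs antibody and its antigen, however. My washed cells sit in medium without serum, and I add no influenza antigen. They are responding directly to K562.

I'll run it as written, subtract the no-target controls, and report overlapping curves as no detectable change in K562-induced degranulation at two weeks, with a confidence interval.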